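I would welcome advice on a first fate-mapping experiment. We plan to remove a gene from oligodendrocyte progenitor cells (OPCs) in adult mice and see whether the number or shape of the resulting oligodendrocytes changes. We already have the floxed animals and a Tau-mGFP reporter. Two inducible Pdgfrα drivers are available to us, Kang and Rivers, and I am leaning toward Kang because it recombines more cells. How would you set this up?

Fluorescence appears wherever Cre has recombined a reporter and that reporter's promoter is active, so different reporters can reveal different cells. Kang Pdgfrα-CreER looks OPC-specific with Rosa26-YFP but can give overwhelming, apparently nonspecific Tau-mGFP labeling, even when dosed once. Choose Rivers Pdgfrα-CreERT2 for morphology, expecting a portion of OPCs to be labeled along with their offspring. The evidence is slim, so make sure GFP and PDGFRα staining resolves single cells after 7 and 30 days. Weaker deletion may mask a phenotype, so corroborate it using Kang, omitting Tau-mGFP and identifying new oligodendrocytes with EdU and CC1.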